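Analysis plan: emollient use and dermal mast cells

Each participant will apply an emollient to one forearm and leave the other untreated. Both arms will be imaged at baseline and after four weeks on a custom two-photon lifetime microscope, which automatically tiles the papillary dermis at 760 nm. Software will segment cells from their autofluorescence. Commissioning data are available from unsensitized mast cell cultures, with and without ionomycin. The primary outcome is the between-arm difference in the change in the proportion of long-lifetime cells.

The conventional choice would be to adopt the commissioning settings, on the assumption that long-lifetime cells are the brightest. We will not do so, because in living dermis they emit only about 35 to 40% as much as short-lifetime cells. Automated segmentation could discard them, and pairing arms would not fix this, since a cell whose lifetime lengthens could vanish from the count.

That ratio comes from a single instrument, so we will first measure both groups on ours at matched depths. At constant, safe power, tile exposure will equal pilot time × required photons / pilot photons, with binned counts taken from the long-lifetime group. Scheduling will allow nearly triple the time that bright cells need.

The segmentation threshold will be set to retain faint cells, with size, shape and granularity reviewed by eye. Selected tiles will be reacquired for longer and segmented at a lower threshold. If the long-lifetime proportion increases, settings will be revised before being locked for both arms. Outcomes will be described as lifetime groups, since their activation status in tissue is unproven.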